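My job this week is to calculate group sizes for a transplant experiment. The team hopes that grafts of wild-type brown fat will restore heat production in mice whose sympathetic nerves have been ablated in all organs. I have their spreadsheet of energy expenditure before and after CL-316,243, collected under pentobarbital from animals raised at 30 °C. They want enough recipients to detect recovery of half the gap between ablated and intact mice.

A quick power calculation would treat that whole gap as something new fat could repair. Most of it might vanish with the mice awake. Pentobarbital weakens cardiac output and ventilation, and without sympathetic compensation, oxygen supply probably limits the response. A healthy graft would face the same limit. The evidence behind this is slim, so I need our own measurements before choosing an effect size.

I'll request unanesthetized runs in individual cages at 33 °C. After 90 minutes of acclimation, a saline injection will capture handling effects. Following a fixed settling period, we'll inject CL subcutaneously at 1 mg/kg and record for three hours. My outcome will be mean expenditure over roughly 40–180 minutes, clear of injection spikes, minus settled baseline. I'll fit `induced expenditure ~ group * sex + body mass`, compare within sexes and inspect activity.

I also want CL-stimulated respiration from freshly digested brown fat, plus depot mass, UCP1 and respiratory chain proteins. If those are normal, the transplant loses its rationale. If they confirm a defect, I'll base group sizes on the awake gap and its variance.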